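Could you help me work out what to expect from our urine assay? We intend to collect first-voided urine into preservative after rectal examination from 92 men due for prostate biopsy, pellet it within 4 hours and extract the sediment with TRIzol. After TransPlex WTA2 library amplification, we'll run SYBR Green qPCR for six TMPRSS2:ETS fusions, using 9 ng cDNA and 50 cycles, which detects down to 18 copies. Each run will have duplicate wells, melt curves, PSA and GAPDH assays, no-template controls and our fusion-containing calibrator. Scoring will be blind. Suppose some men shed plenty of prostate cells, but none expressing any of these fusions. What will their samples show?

Each fusion assay needs its two primer sites joined on one molecule. These men's cells will supply normal TMPRSS2 and perhaps normal ETS transcripts, but those are separate molecules and should not give the junction product, however many prostate cells are present.

One possible exception is stray fusion DNA from the calibrator or earlier reactions. With detection down to 18 copies, a little could matter, and a water control added only at qPCR would miss anything introduced during library amplification. However, this requires an actual handling failure, and nothing you describe suggests one. Widespread reagent or setup contamination should show in the no-template wells, while sporadic contamination at setup would usually give discordant duplicates. Carrying a blank through extraction and WTA2 covers the earlier steps. I would not expect contamination to be the typical result.

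The other difference between samples and water controls is the 9 ng of complex cDNA, which offers opportunities for mispriming. Over 50 cycles, SYBR Green may report some late products even when the water wells stay clean. To be mistaken for a fusion, though, such a product would need to appear in both wells and melt like the calibrator's authentic product. Primer dimers and unrelated products will seldom do both. Library amplification bias can alter quantities relative to the calibrator, but it cannot turn an absent junction into an abundant one.

I would expect these samples to show clear PSA and GAPDH amplification and no specific product for any of the six fusions, with the calibrator positive and the no-template controls negative. An occasional late trace with the wrong melting peak should be scored as negative. Report them as adequate prostate samples with none of the tested fusions detected. That does not exclude cancer, since many prostate cancers lack these fusions.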